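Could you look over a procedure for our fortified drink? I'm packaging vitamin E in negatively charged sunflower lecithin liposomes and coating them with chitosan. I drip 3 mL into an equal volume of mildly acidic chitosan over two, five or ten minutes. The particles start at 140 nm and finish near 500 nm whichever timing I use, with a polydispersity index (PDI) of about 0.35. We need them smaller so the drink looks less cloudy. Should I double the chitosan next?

I would first try getting all the liposomes in within seconds. Your three timings may simply produce the same amount of clumping. The first drops become positive as chitosan covers them, and they probably grab the negative liposomes in later drops. Surplus chitosan alone won't stop that, whereas a sudden addition gives everything a chance to turn positive at once.

Here is the order I suggest.

1. Save some uncoated material and take its size, PDI and zeta potential as your reference.
2. Keep adding liposomes to chitosan, so the polymer starts in excess. Stir hard, starting around 1000 rpm, and continue for 30 minutes. Hold your acidic pH and temperature steady.
3. Make replicate batches in three ways: your five-minute drip, about 250 µL/s and one swift syringe stroke. Time equals volume over rate, so the middle option takes 12 seconds. This comparison deserves most of your effort.
4. Adopt the option that consistently gives the smallest, most uniform particles relative to your reference. Expect positive zeta readings even from clumped batches. Write off timing only if the syringe stroke also fails to help.
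5. If you still have aggregates, try faster stirring, a more dilute suspension or more anionic lipid. Then test half and double your chitosan concentration with everything else fixed. Too little allows clumping, but higher levels can enlarge particles and broaden the distribution.
6. Get electron micrographs of the best batch, as light scattering can miss some clusters.

I can't promise how much you will gain. The case for speed rests on a different polymer, and chitosan's concentration trends are known from slow addition, so your batches will have to settle both points. When you move to larger volumes, keep the addition brief and make sure the mixer can keep up.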